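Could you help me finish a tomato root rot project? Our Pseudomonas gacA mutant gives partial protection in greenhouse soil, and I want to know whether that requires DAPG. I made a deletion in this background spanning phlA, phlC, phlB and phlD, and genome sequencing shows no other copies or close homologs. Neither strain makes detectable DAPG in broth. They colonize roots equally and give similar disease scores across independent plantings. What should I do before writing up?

You can analyze the comparison you have and give it the usual reading.

Persistent protection can mislead when a mutant lacks only the early enzyme, PhlD. Phloroglucinol from soil or roots may then feed the remaining PhlABC enzymes, even without GacA. Your deletion also removes phlA, phlC and phlB, so your strain has no machinery to finish the product. A separate downstream mutant or a feeding experiment would add nothing to this decision.

First, fit disease score against strain, with planting as a block and pot as the experimental unit. Confirm that both strains protect relative to the pathogen-only control.

Second, estimate the difference between the two strains with a confidence interval. Check that the interval excludes a loss of protection large enough to matter, and add plantings if it is too wide.

Third, present the deletion map and colonization counts alongside the disease data.

If the interval is tight, report that DAPG production by the gacA strain is not required for its protection of tomato in this soil, and turn to other candidates.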